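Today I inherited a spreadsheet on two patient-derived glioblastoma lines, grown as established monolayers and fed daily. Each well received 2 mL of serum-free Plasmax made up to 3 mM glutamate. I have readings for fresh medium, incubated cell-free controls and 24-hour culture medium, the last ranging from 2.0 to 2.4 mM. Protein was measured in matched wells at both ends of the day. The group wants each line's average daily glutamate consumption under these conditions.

Before subtracting anything, I want to know whether the cells had glutamate for the whole interval. Standard Plasmax has only about 100 µM, and monolayers like these can finish that in roughly 3 hours. They then spend about 21 hours with next to nothing, and a next-day sample merely tells me what was in the bottle. In that situation I would need samples from the first hours.

This medium started at 3 mM, thirty times as much, and even the lowest final reading is 2.0 mM. No well came close to running out. The normal endpoint calculation will answer the question, so here is what I'll do.

1. I'll confirm that the samples, after any dilution, fell within the standard curve and that the drops exceed the scatter between replicates.
2. I'll subtract each culture's 24-hour concentration from the matching cell-free value, which allows for changes caused by incubation alone.
3. I'll express that difference in µM and multiply by 2 mL to obtain the nmol consumed.
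4. I'll divide by 24 hours and by the mean of the starting and final protein in mg, giving nmol per hour per mg.
5. I'll compare the two lines across independent cultures and report the difference with its uncertainty.

I'll label the result as average net consumption in medium starting at 3 mM glutamate, since the rate at a physiological concentration could be different. For exposure, I can say that the cells stayed in the millimolar range between feeds.

Experience with clearance speed varies from lab to lab, so if we ever move to unsupplemented medium I'll check our own lines with a short time course. For today's job, the spreadsheet already contains everything I need.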